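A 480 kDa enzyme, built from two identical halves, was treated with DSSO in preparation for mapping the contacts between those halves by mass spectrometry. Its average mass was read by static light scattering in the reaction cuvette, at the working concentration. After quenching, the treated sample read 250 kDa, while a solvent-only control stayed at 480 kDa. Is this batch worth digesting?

Lysine modification may loosen a small or lysine-free contact without bridging it, letting electrophoresis separate halves that stay together in solution. Subcomplex bands on native gels therefore require size-exclusion chromatography before rejection. These readings, however, came directly from solution, so the ordinary interpretation holds.

Scattering reports weight-average mass. If a mass fraction f of a complex of mass M splits, then Mw = (1 − f)M + fM/2, giving f = 2(1 − Mw/M). Neglecting the reagent's added mass, f exceeds 0.9. Too little intact enzyme remains, so discard the batch.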